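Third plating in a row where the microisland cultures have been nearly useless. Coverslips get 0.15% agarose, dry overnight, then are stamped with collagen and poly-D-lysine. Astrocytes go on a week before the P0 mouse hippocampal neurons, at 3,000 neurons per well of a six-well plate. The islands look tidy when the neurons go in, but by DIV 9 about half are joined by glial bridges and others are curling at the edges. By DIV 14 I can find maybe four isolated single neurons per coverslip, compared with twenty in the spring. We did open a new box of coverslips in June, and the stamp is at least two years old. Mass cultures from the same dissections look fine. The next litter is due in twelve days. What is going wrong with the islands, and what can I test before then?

My best bet is that the agarose is adhering poorly to the new coverslips. Bare patches let astrocytes bridge, and a lifting film curls the island edges, so one fault would explain both. Healthy mass cultures make the cells an unlikely culprit.

Clean the glass in 1 M HCl overnight, rinse thoroughly in water, then ethanol, and dry. Apply fresh, fully dissolved agarose while hot. Today, watch how it spreads on untreated glass, since beading or retreating points to a surface problem.

The next suspect is stamping. A worn stamp needs more pressure, which damages the agarose and smears the substrate, while thick or aged collagen can peel. Inspect and clean the stamp, make fresh coating mix, and press lightly.

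Within two days, set up untreated new glass, acid-washed new glass and any old or borrowed stock, each with your stamp and another stamp or an atomizer. Plate astrocytes alone and score bridging and curling through day twelve. Failures appear late, so early tidiness proves little.

The real astrocytes must go on in five days, before that test finishes, so split the plating between washed and old glass. If bridges form everywhere, suspect overgrowth, seed fewer astrocytes and add FUdR (about 10 µM, with uridine) once the islands are covered.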